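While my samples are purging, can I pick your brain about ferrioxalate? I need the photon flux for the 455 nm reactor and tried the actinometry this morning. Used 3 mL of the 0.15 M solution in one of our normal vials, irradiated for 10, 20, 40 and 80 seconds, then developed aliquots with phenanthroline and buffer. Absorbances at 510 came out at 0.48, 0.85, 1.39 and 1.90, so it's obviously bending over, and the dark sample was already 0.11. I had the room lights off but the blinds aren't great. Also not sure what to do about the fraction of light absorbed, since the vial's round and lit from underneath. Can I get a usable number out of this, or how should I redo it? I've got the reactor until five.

Yes, provisionally. Subtracting the dark gives 0.37, 0.74, 1.28 and 1.79, so the first two points agree on 0.037 per second. The bend probably reflects too little phenanthroline or high absorbance readings.

I'd repeat at 0, 5, 10, 15 and 20 seconds with foil shielding. Halve the aliquot, use at least four phenanthrolines per total iron, and develop for 30 to 60 minutes in darkness.

Flux in einsteins per second is slope × developed volume in litres × (3 mL/aliquot volume), divided by (11,100 × quantum yield × fraction absorbed), for a 1 cm cell. Use about 0.9 for the yield.

With bottom illumination, the path is roughly the liquid depth. Measure absorbance at 455 nm and scale it to that depth. The fraction absorbed is 1 − 10^(−A).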